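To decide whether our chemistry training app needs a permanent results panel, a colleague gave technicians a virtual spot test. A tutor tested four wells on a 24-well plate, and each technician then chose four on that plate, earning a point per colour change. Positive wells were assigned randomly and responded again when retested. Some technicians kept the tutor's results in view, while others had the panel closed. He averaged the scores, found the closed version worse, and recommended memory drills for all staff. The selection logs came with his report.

The recommendation assumes that everyone forgot a little. The same averages could arise if closing the panel led a few technicians to retest precisely the tutor's wells, negatives and all. Practised adults who can state the rules sometimes do this, and drilling them on positions would teach what they already know. I would ask for the following reanalysis, of which the third step matters most.

1. Confirm that both versions had matching tutor runs, ranging from entirely negative to entirely positive. Unsuccessful runs are the most revealing.

2. For every technician, plot the rate of positives passed over against the rate of negatives retested. Call the respective counts M and F, and look for people who stand apart.

3. Label as habitual copiers those who select the tutor's full set on at least half the plates where it contained a negative. Label as avoiders those who shun the full set on at least half the plates where it contained a positive. Compare their shares between versions, and vary the threshold after viewing the distribution.

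4. Allow for coincidence. Someone who recalls only the h positives and guesses the remainder duplicates the set with probability 1/C(24−h, 4−h), where C counts combinations. With one positive, this is 1/1,771.

5. Graph mistakes against the tutor's success. Copiers do worst after bad runs and make no mistakes after flawless ones, where forgetful technicians still drop positives.

6. Convert mistakes to expected points lost using (1−p)M + pF, with p the probability that an untested well is positive. Present the overall difference, then the breakdown with and without copiers. A gap that collapses without them implicates that subgroup, although the breakdown is only descriptive because the panel affects who copies.

Before prescribing any training, ask technicians what they were aiming for, and test recall of wells and colours separately. Copiers may have forgotten the outcomes, economised on effort or believed that repetition was expected.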